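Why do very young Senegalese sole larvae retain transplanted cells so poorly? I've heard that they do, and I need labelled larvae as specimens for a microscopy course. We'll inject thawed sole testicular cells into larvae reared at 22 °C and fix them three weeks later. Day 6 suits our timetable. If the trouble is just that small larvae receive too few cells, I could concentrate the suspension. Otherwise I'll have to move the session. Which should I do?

The cause isn't known. It may be that the developing gonad accepts cells only for a short time, and variation between cell preparations might explain part of the difference, but neither has been shown. That leaves you no basis for counting on a more concentrated suspension.

You can make the choice from the pattern alone. Thawed sole cells are incorporated best when the host is starting metamorphosis, which in your tanks will be about ten days after hatching, at 5.2 mm. Around a quarter of those larvae carry label three weeks later. Day 6 gives under half as many, and so do days 16 and 20, so simply choosing bigger larvae won't help. Survival after injection at onset is similar to that of untouched siblings.

For the course, inject about five larvae for every labelled specimen you need, so 60 for a dozen. Give each about 13 nL intraperitoneally, rear at 20 °C, and fix in Carnoy's solution to avoid fixative autofluorescence. Leave the suspension as it is and move the session to the start of metamorphosis.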